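A mark on the plate, made at the root tip on the day of transfer, is what makes a fluridone experiment readable. Seedlings moved onto this carotenoid inhibitor grow more side roots above the mark, probably through a brief rise in the hormone auxin, and fewer below it. Added together, the counts can suggest no effect.

I've also been reading about kidney cells without the signalling protein Rac1. Their contraction regulator RhoA is overactive only shortly before division, and grinding up cells of all stages drowns that out. In both cases, the finding is lost at the moment when unlike things are combined. Now for today's job.

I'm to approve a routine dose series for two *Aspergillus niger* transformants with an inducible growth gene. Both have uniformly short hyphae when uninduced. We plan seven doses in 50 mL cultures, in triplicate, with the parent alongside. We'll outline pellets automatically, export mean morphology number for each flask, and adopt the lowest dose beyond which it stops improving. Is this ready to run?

The combining happens at our export step, and any changes that oppose each other will disappear there. Morphology number reduces to about (solidity/aspect ratio)^1.5. The roots are the closer match, with rounding adding to the score and roughening subtracting from it. We could see a false plateau and settle on too little inducer. At least I need no marks or staged cultures, since the photographs already hold both parts.

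The cultures can go ahead, but the analysis must change. Partly rescued pellets can grow normal hyphae in patches, losing enough solidity to mask their better aspect ratio. I'll export and plot every component, and add pellet area as a percentage of all fungal area. We'll choose the dose by gaps from the matched parent in that percentage, diameter and aspect ratio, comparing neighbouring doses with flasks as replicates. If solidity drifts away from the parent, I'll look for healthy outgrowth at the edges before marking that dose down.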